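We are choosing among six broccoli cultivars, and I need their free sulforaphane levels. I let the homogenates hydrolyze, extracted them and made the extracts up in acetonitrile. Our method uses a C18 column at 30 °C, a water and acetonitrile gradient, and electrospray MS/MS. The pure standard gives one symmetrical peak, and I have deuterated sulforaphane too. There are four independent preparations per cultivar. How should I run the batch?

Keep your existing separation and quantify with an ordinary internal standard calibration. Sulforaphane needs special temperature settings in gas chromatography, where minutes in a column much above 150 °C can convert it to 3-butenyl isothiocyanate and leave a broad hump before its peak. Your separation takes place in liquid at 30 °C, so that cause of loss is absent.

1. Prepare at least six calibrants spanning the expected concentrations, a blank, and independently prepared low, middle and high controls.

2. Add the same concentration of deuterated sulforaphane to the calibrants, controls and extracts. Added now, it corrects for injection and ionization differences, but not for earlier extraction losses.

3. Dilute everything into a solvent close to the starting mobile phase, since neat acetonitrile can distort peaks. Keep the vials chilled and run them promptly.

4. Equilibrate the column and inject a middle calibrant several times to confirm steady retention and response.

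5. Run the calibrants, a blank to check carryover, and then the extracts in random order, with controls about every ten injections.

6. Confirm identity by retention time and the ratio of two transitions. Fit the analyte to internal standard area ratio against concentration, and check that the controls meet your usual limits. Prepare a greater dilution of any extract above the curve.

7. Spike a portion of homogenate before extraction and compare it with an unspiked portion to assess recovery.

8. Multiply each concentration by the dilution factor and extract volume, and divide by tissue mass. Compare cultivars using the four independent preparations as replicates.

Report the values as free sulforaphane released under your hydrolysis conditions, because protein-bound material and remaining glucoraphanin are not counted.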